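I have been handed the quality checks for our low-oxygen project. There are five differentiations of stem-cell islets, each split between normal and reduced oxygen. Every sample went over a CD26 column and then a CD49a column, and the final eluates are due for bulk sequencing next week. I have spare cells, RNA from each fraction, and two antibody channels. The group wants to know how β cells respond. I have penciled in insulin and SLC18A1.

What would that pair leave unexplained? It identifies enterochromaffin cells, but I am assuming δ cells washed away. They can end up in the eluate, possibly at around one cell in six, and I would see only blank cells. Other groups' findings conflict, so I need numbers for our line. Somatostatin gets the second channel.

I will seed sparsely to avoid false double-positives, counterstain with DAPI, and classify 500 cells per sample by whether they contain insulin, somatostatin, both or neither. Insulin-only over total nuclei gives estimated purity, and somatostatin-only over total gives δ carryover. Each proportion p has a 95% counting margin near 1.96 × √(p(1−p)/500).

I will also measure INS, GCG and SST across the three fractions, watching for an SST peak in the eluate. SLC18A1 and glucagon can follow if blanks abound or GCG persists.

If oxygen shifts the δ share, SST and HHEX could look regulated. I will pass along those shares as a possible covariate, label affected samples as β-enriched with δ cells, and localize important hits against both hormones.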